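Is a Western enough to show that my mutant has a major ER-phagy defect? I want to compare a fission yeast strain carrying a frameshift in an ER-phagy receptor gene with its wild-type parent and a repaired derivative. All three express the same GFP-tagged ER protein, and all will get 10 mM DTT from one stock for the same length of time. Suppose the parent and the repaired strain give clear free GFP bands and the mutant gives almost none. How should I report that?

A hasty verdict that DTT makes the blot unreadable would throw away a valid result. The trouble with cleavage arises when you rank DTT against nitrogen starvation. Free GFP requires delivery and proteolysis, and those two treatments may affect the steps after cargo capture differently.

Your strains all receive the same treatment for the same time. Whether DTT acts on vacuolar proteases or on autophagosome fusion, the parent and the repaired strain face it too, and their clear bands would show that GFP is released under those conditions. In fission yeast, cleavage detects severe ER-phagy defects when genotypes are compared within DTT treatment.

So run the Western as usual. Load equal amounts from your independent cultures, probe for GFP and quantify an unsaturated exposure. Express free GFP as a proportion of free plus full-length signal, and compare that proportion across the three strains. With the pattern you describe, report that the frameshift causes a severe defect in DTT-induced ER-phagy and that repairing the gene restores the response.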